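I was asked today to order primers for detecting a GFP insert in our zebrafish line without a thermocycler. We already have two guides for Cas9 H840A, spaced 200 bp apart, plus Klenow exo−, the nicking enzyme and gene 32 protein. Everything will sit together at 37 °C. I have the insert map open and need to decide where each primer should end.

My instinct is to match the exposed flaps, but what will my second primer actually bind? If the far Cas9 stays put, as it seems to, the first copy ends before that flap's sequence. Only bases reaching inward past the protospacer can pair, and gene 32 protein will loosen them. So I'll extend each 3′ overhang, probably 15–25 bases, until it exceeds 50 °C when entered alone in a nearest-neighbor melting calculator. I won't fuss over the flap segments. Since the cutoff is empirical, I'll order a longer pair too.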